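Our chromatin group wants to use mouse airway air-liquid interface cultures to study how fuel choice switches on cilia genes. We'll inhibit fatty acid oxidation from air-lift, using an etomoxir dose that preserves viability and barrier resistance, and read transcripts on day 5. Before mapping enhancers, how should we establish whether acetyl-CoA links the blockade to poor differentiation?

General drug toxicity would be most people's first objection, but your dose leaves the epithelium alive and sealed. Think instead about how one proves that something is an intermediate, which is usually by putting it back. Metabolites also regulate pathways, so flooding cells with one can reproduce the fault you hoped to correct.

Here, pH-adjusted acetate or citrate at 5 mM can be enough to block differentiation, perhaps by inhibiting the very oxidation you are studying. Cilia genes would stay off, and you might abandon a sound project. The data are few and laboratories diverge, so treat this as something to test.

If you add either back, include it without etomoxir, alongside vehicle, inhibitor and both, in three independent cultures with pH and sodium equalised. Judge that group's transcripts before quantifying acetyl-CoA, and lower the concentration if induction fails.

Pair this with a subtraction experiment. Target SLC25A1 or ATP citrate lyase to limit cytosolic acetyl-CoA, then count ciliated cells at about day 10. Losses occur in some laboratories but not others. Should you see none, blot for acetylated histones to verify depletion, and try knockdown or BMS-303141 before dropping the link.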